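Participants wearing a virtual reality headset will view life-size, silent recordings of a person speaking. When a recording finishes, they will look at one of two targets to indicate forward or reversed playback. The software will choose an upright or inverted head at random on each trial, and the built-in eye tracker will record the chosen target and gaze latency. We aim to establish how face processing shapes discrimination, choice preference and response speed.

**Rationale.** Random ordering alone cannot meet this aim. In ordinary clip judgments, the upright sensitivity benefit appears under both mixed and blocked presentation, but the extra "forward" choices and slight speed benefit are evident only under mixing. Mixing is not a proven cause, and we will check the pattern with gaze responses.

**Design.** A second group will receive one block per orientation, with the two orders equally represented. Both groups will share the recruitment source, recordings, trial counts and exclusion rules, including those for tracking loss. Playback directions will be equally frequent within blocks.

**Measures.** H and F will denote the proportions of looks to "forward" after forward and reversed recordings. Per participant and orientation, we will obtain d′ = z(H) − z(F), c = −[z(H) + z(F)]/2 and mean log latency, z being the inverse cumulative normal. Each c will be compared with zero.

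**Decision.** The primary test is the group-by-orientation interaction for c and latency. Alongside sensitivity, we will report reliably reduced gaps as design-dependent and surviving gaps as not attributable solely to mixing.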